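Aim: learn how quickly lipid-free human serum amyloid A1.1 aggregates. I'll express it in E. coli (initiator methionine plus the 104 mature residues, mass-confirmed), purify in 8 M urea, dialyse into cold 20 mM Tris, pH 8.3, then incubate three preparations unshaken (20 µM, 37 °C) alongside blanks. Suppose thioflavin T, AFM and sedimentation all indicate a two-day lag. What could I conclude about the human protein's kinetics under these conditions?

I'll follow the protein from the ribosome. In humans, signal peptide cleavage leaves arginine at the N-terminus. In E. coli, the chain starts Met-Arg, and methionine aminopeptidase works poorly before arginine, so the methionine stays, as the mass confirms. Purification won't remove it.

In urea, some chains could be carbamylated, but fresh, cold solutions and no +43 Da peak make that minor. During dialysis, the protein refolds into oligomers, and some may stick or precipitate, so I'd set 20 µM afterwards. At 37 °C it can remain soluble or form amorphous aggregates or fibrils. Thioflavin T could miss some, but agreement with AFM and sedimentation makes the lag credible.

Every molecule counted, though, still carries that methionine. Could one residue matter? Here it plausibly does, because roughly the first dozen residues drive SAA fibril formation. Adding a hydrophobic residue and displacing the terminal charge there could substantially change nucleation, and all three preparations and readouts would share the shift.

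I'd conclude that Met-SAA1.1 has a two-day lag under these conditions, but I couldn't assign that to the human protein. I suspect the authentic form aggregates more slowly, though direction and size need testing. I'd make the 104-residue protein from a cleavable SUMO fusion, confirm its mass and compare the two side by side.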